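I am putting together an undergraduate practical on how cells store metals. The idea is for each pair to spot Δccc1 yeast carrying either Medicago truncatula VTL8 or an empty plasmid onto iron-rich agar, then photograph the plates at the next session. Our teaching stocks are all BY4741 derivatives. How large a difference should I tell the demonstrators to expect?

The usual course is to take whichever Δccc1 strain is in the freezer, but that assumes the deletion is all that matters. With your stocks, expect no visible rescue. VTL8, like Medicago VTL4, fails to rescue BY4741 Δccc1, although both partially rescue the mutant in DY150, a W303 derivative. Your students would conclude that an active protein does nothing.

Obtain DY150 Δccc1 and its parent, and express VTL8 from pYES2. Have the class spot fivefold dilutions on synthetic galactose plates without uracil, one with 5 mM FeSO4 and one with no added iron. Give them four rows: wild type with empty vector, and the mutant with empty vector, Arabidopsis VIT1 or VTL8.

If DY150 is unobtainable, the first thing to try is deleting CCC1 in another W303 strain, confirming that VTL8 rescues it before term begins.

Build the practical around DY150, and tell the demonstrators to look for a VTL8 row that grows better on iron than the empty-vector mutant but less well than wild type.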